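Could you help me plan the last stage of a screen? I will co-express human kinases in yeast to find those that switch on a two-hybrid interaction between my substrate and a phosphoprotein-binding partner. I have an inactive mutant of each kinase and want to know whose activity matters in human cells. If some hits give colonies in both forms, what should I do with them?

Keep them as undetermined, provided they repeat. Activity can be dispensable in yeast and still matter in human cells. Inactive PAK5 supports the estrogen receptor α interaction with 14-3-3β in yeast, but only active PAK5, overexpressed in HEK293 cells, boosts receptor phosphorylation and pull-down.

Your pair may behave differently. One practical check uses mammalian cells expressing substrate alone or with matched amounts of active or inactive kinase. Compare phosphoprotein stain per total protein in immunoprecipitated substrate, and separately compare capture from lysate by immobilized recombinant partner. Pursue the hits whose active form increases both.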